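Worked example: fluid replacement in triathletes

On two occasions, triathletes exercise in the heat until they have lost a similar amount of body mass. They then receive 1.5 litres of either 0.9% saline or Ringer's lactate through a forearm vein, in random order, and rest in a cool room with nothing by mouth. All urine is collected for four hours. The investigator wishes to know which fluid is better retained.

Calculate retention for each visit as (volume infused − urine)/volume infused, and take the difference within each athlete. Report the mean difference with its confidence interval.

Stool water would also need measuring if the athletes had swallowed something like concentrated milk, whose unabsorbed carbohydrate can hold water in the bowel and cancel a saving in urine. Here both fluids enter a vein, so there is nothing to malabsorb. Resting losses from skin and lungs should be similar on both days. The urine comparison therefore answers the question as it stands.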